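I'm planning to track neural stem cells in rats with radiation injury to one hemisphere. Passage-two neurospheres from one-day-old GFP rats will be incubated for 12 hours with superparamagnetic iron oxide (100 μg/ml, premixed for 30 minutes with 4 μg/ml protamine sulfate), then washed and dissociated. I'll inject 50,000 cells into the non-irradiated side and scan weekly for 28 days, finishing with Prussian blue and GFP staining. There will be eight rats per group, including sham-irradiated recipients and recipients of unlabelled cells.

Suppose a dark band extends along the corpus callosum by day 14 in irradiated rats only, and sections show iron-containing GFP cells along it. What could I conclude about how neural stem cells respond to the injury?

If I reached a wrong conclusion despite clean controls, where would it have come from? I first think of the label harming the cells, since irradiated and sham recipients would share that defect. But protamine-complexed iron oxide at about this dose and duration is usually well tolerated by neural precursors. Modest cell loss or slower division would reduce the number arriving, and would hardly create migration only in injured brains. For the label to mislead me about direction, it would have to give cells a response they otherwise lack. That is unlikely, and GFP staining of the unlabelled grafts lets me see whether they take the same route.

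Next I consider whether the band could be something other than living donor cells. MRI sees iron wherever it sits, and host macrophages could collect it from dead graft cells and move towards the injury. Shams would not expose that, although irradiated recipients of unlabelled cells would expose bleeding as a source of darkness. The sections are what decide it, and they show iron within GFP cells along the band. Macrophages can autofluoresce or briefly contain engulfed GFP, but digested protein is unlikely to mimic a trail of intact, specifically stained cells. Some of the iron probably will be in host cells, which limits counting by MRI without undoing the evidence for migration. An Iba1 co-stain would show how much.

I would conclude that grafted neural stem and progenitor cells survive and migrate along the corpus callosum towards the irradiated hemisphere in response to the injury, and that MRI detects this by day 14. I say stem and progenitor cells because neurospheres contain both. The result would not establish differentiation, repair or the behaviour of the rat's own stem cells, but the finding of injury-directed migration would stand.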